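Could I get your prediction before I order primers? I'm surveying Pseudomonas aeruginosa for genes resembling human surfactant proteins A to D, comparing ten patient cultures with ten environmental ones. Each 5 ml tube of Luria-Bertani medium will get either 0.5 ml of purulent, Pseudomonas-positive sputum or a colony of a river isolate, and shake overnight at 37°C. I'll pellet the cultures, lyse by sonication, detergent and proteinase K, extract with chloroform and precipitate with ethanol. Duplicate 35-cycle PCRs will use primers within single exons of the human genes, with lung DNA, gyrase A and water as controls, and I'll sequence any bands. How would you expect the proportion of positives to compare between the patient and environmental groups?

The two groups start from different material. The river tubes get a colony, while the patient tubes get purulent sputum, which is packed with neutrophils and their DNA. Would enough survive to matter? Half a millilitre holds very roughly millions of human genomes or more, and 35 cycles can detect tens of copies. Overnight growth will degrade some, but cells and mucus will pellet with the bacteria, and your extraction recovers both kinds of DNA.

Primers within single exons will amplify that human DNA at exactly the expected size. Clean water blanks and good gyrase A bands won't expose it, and sequencing will simply return human surfactant sequence. I'd streak the patient isolates to single colonies twice, grow both groups identically, and check the extracts with a human marker such as Alu.

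As written, I expect most or all ten patient cultures to be positive and few or none of the river cultures, because of the patients' own DNA. With purified isolates, I expect both groups to be negative.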